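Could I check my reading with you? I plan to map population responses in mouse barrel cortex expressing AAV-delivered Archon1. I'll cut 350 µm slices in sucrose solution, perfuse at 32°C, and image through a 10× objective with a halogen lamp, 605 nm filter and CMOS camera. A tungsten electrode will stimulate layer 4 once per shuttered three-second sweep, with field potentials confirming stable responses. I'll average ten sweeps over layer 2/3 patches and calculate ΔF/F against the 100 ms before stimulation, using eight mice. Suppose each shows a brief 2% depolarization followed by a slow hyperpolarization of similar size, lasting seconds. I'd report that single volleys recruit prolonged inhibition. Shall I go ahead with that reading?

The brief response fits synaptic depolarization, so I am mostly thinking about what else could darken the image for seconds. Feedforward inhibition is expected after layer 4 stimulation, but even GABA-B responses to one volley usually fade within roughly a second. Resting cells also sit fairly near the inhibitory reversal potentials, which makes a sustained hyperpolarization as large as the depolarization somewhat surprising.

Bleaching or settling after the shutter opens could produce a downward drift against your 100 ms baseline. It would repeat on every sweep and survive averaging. Does Archon1's reputation for photostability rule that out? It comes from single cells under strong red lasers. A halogen lamp excites Archon1 weakly, and your patches average everything that fluoresces, so background may supply much of the light and could fade at its own rate. Whatever its source, a loss of only 2% over three seconds would account for your whole slow component. The depolarization would sit on a falling baseline, and the trace would then sink below its starting level in all eight mice. Stable field potentials would not expose this.

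I would not report prolonged inhibition yet. In each field, interleave sweeps without stimulation, using identical illumination and shutter timing. Subtract their average from the stimulated average, then divide by resting fluorescence. Check that the same correction flattens an independent set of unstimulated sweeps. If the dip disappears, it was drift. Only a dip clearly larger than the remaining error would be worth pursuing as inhibition.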